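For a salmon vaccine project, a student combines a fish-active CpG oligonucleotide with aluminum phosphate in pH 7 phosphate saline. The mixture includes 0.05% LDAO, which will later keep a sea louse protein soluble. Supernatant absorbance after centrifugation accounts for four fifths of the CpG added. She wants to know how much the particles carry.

Missing CpG equals adsorbed CpG plus other losses. Negative aluminum phosphate should adsorb little, so first suspect LDAO, which at 0.05% can apparently precipitate CpG invisibly, even in neutral saline. Omitting aluminum eliminates adsorption but leaves that loss, so the ordinary control is compromised too.

It follows that you need identically processed aluminum-free tubes with and without LDAO. Reduce detergent until their supernatant concentrations agree, then repeat with adjuvant and calculate binding as 1 − (sample/control). Evidence across labs is mixed, so check this with your own oligonucleotide.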